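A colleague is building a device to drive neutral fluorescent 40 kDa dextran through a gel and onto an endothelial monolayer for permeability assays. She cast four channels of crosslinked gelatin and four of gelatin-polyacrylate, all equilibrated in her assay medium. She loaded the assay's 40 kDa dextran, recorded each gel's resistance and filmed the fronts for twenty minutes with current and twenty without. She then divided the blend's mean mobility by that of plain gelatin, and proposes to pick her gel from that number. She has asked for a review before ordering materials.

Accept the ratio and choose the gel as she proposes. Her measurement matches the job the device will do.

Such comparisons go wrong when a tracer of one size stands in for cargo of another, or for the fluid itself. Even in dilute gels, larger dextrans can move more slowly in crosslinked gelatin yet faster in gelatin containing polyacrylate, so a small tracer can understate the blend's advantage for large cargo severalfold. Here, the molecule she filmed is the molecule she will deliver. Whatever either network does to 40 kDa dextran is already included in her numbers, and running other sizes would not change her decision. She also used the working medium, so its effect is included too.

The write-up needs only the usual calculation.

1. For each channel, obtain the field from E = IR/L, where I is the current, R is that gel's resistance and L is its length. This accounts for the recipes conducting differently.
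2. Fit front position against time for the two twenty-minute periods to obtain v_on and v_off. The second estimates the advance due to diffusion.
3. Calculate μ = (v_on − v_off)/E for every channel.
4. Average the four values for each recipe, and report the ratio of the means with its uncertainty.
5. Label the result as the apparent mobility ratio for 40 kDa dextran in her assay medium.

If the difference clearly exceeds the scatter between channels, she can order materials for the gel with the higher mobility. Laboratories have not all seen the same behavior in these materials, so she should confirm the arrival time in her first assembled device. If deliveries run much longer than her recordings, another resistance reading at the end is worthwhile, because an increase can signal loss of polyacrylate.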